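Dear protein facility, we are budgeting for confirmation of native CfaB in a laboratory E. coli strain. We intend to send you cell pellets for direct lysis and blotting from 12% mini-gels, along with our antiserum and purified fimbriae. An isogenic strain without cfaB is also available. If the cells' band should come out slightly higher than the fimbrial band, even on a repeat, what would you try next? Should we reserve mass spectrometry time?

Dear colleagues, your comparison sets a protein that has been cleaned up against one still surrounded by cell material. Separations are sensitive to such surroundings, and because the surroundings come along in every repeat, the discrepancy they cause can be convincingly reproducible.

For your samples, the expected error is upward. Whole-cell lysate can slow CfaB enough to place it above the identical subunit from purified fimbriae, although nobody knows which component does it. You could thus pay us to search for extra mass that isn't there.

We suggest judging position against fimbriae mixed into lysate, starting with the first gel. Please send the negative strain too, grown alongside the test strain, with culture densities so that we can equalise cell equivalents. We will split its lysate and spike one portion before adding sample buffer, aiming to match your band's intensity. Both portions will run next to your test lysate and the fimbriae alone. A test band level with the spiked one, with no counterpart in the negative lane, is sufficient for identification.

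Should that leave doubt, we will add fimbriae directly to your test lysate, where identical proteins should merge into one stronger band. Book mass spectrometry only if two bands persist, since that would suggest a real difference in processing or degradation.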